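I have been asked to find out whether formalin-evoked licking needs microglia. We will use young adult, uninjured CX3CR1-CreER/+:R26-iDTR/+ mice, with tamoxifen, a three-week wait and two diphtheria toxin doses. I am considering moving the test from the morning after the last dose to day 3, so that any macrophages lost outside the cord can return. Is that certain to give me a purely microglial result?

A licking score from these mice can reflect any population the toxin removes. Even three weeks after tamoxifen, that can include dorsal root ganglion (DRG) macrophages, so testing in the first two days risks crediting microglia with two losses.

Is day 3 certain to fix that? No, although it is the right starting point. In mice like ours, DRG counts are low on day 2 and near normal on day 3, while spinal microglia stay largely absent through day 4. But the returning cells could be inflammatory monocytes, and whether the delay changes behavioural results isn't established.

I need a pilot on days 2 and 3 against toxin-only controls, staining dorsal horn and lumbar DRG for Iba1 and paw skin for F4/80. I will stain the tested mice too, since macrophage depletion can also reduce the second formalin phase while sparing the first.

I will inject formalin on day 3 if ganglia and skin are at control levels with microglia still depleted. Otherwise I will sample later, and report a combined loss if no window appears.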